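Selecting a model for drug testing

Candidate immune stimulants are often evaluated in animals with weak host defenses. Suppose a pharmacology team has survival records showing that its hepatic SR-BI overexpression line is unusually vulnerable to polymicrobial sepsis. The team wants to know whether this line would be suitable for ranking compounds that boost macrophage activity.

Suitability depends on why the animals die. Excess liver SR-BI can strip adrenal lipid and limit corticosterone during sepsis, even with little adrenal transgene expression. Screening immediately could therefore test immune drugs against an endocrine defect.

First randomize both transgenic and wild-type mice to steroid replacement or vehicle during sepsis. Assess survival benefit within each genotype, since steroids can also narrow the difference by harming controls. If transgenics improve, and have depleted adrenal lipid and lower septic corticosterone than wild-type mice, do not treat the line as a pure model of immune failure.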